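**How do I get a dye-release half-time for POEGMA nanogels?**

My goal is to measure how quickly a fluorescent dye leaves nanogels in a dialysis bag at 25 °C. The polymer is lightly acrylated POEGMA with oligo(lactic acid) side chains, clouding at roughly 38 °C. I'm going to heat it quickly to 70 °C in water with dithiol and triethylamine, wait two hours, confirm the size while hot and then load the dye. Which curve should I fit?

A half-time fitted to that experiment would be credited to nanogels that are no longer in the bag. Your preparation gives roughly 150 nm particles at 70 °C, but they dissolve at 25 °C. You would be timing dye escaping from a polymer solution through a membrane.

Make carriers that withstand cooling by adding the reagents from tetrahydrofuran (THF). Have 3 mL of salt-free water stirring vigorously at 70 °C in a vented vial inside a fume hood. Drip in 1 mL of THF containing 0.5 mg of polymer, catalytic triethylamine and 97 µL of a 0.97 g/L solution of 2,2′-(ethylenedioxy)diethanethiol in THF. Let the solvent evaporate for an hour, then continue for a second hour at the same temperature.

Before loading, track size and scattering intensity in pure water through a 70, 25, 70 °C cycle. Require swelling followed by shrinkage, with dissolution in a no-dithiol control. Load a batch that passes, run free dye alongside it to measure the membrane's delay, and choose your fit from those curves.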